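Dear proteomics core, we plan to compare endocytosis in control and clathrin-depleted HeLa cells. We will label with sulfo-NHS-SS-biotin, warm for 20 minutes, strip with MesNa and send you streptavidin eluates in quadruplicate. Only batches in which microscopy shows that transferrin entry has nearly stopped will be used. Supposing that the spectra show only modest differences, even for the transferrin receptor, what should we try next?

Most people would blame a weak knockdown, but your transferrin requirement covers that.

We would look at how you define "inside", which is as anything that outlasts a removal step. Removal is seldom complete, and its leftovers put a floor under the measurement. As the true signal falls toward that floor, large differences look small.

Your floor would be surface biotin that escapes MesNa and binds the beads as though it had been internalized. Depleted cells may also accumulate receptor at the surface, raising their floor further. You could conclude that much of the uptake needs no clathrin.

Labs disagree about how much survives on HeLa cells, from below 0.1% to around 2%, so please measure yours. For each condition, prepare unstripped cells, never-warmed stripped cells and warmed stripped cells. Fix, permeabilize and stain them with fluorescent streptavidin for flow cytometry. The first sample gives the total, the second the residual, and the third minus the second gives uptake.

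If the residual rivals uptake, follow stripping and quenching with 25–50 µg/mL free streptavidin in PBS with 1% BSA, for 30 minutes on cold, intact cells. Evidence for this block is limited, so confirm that it silences never-warmed cells and preserves internal staining. Wash five times before lysis, since carryover would cost you internalized protein. Then send us surface samples and identically processed never-warmed controls for both conditions, and we will subtract each peptide's background before calculating ratios.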